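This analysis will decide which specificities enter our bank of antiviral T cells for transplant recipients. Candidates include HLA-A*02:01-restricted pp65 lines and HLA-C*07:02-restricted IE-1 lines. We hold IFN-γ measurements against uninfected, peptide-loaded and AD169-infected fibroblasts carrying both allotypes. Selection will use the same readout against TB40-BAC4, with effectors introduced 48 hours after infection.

Functional A2-restricted pp65 cells can read at background in this design, despite IFN-γ pretreatment and absent US2, US3 and US6. We will not extrapolate from AD169, whose abundant pp65 probably outpaces US11. Responses will be scored as (infected − uninfected) / (peptide-loaded − uninfected), using undiluted pp65 test supernatants. Near-zero scores with positive peptide and HLA-C responses will suggest poor presentation. Because laboratories differ and continuous co-culture with engineered cells can succeed, we will pilot timing, dose and effectors separately before excluding pp65.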